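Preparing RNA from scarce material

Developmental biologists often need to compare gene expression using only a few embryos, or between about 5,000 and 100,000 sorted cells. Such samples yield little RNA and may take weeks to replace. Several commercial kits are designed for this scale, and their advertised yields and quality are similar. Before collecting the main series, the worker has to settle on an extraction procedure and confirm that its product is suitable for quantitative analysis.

The natural first choice is a kit with a DNase step, confirmed by one negative control on a housekeeping gene. Both halves of this approach can mislead. RNAqueous Micro's DNase may leave genomic DNA that inflates expression estimates and partly persists through another digest, and an ordinary gene assay overlooks small residues.

1. Make RNeasy Plus Micro the default. Its gDNA Eliminator column usually removes nearly all DNA from small samples unaided. Yields and integrity scores are comparable between the kits, although RNAqueous may preserve slightly more intact mRNA.

2. Collect sorted cells directly in lysis buffer. The maximum cell number is the buffer volume divided by the measured volume per cell. Above this, increase the buffer for RNeasy, or collect in medium and pellet for RNAqueous.

3. Prepare about five pilot extractions with DNA removal and five without, at the intended input. Treat half of each eluate with a heat-labile double-strand-specific DNase.

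4. Amplify 2 ng of each RNA by qPCR without reverse transcription, including no-template controls. Use a reference gene assay that recognises genomic DNA and a multicopy repeat assay. The repeat is essential because its abundance exposes DNA below the gene's detection limit. Estimate the surviving fraction separately for each assay as 2^(Cq untreated − Cq treated).

5. Treat further digestion as optional when only the repeat amplifies weakly. When the gene amplifies as well, adopt the extra digest and retest. Expect to need it with RNAqueous, and do not assume it is complete.

6. Measure yield and integrity by high-sensitivity capillary electrophoresis, looking for scores of 8 or more. Since these chiefly reflect ribosomal RNA, also compare the ends of one transcript in oligo-dT-primed cDNA. Cq(5′) − Cq(3′) should be around one cycle or less, depending on the assay.

Support for this kit ranking is slim, its cause is unknown, and it does not show that columns always outperform enzymes. Larger samples may saturate the column, so a new tissue or input requires a new pilot.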